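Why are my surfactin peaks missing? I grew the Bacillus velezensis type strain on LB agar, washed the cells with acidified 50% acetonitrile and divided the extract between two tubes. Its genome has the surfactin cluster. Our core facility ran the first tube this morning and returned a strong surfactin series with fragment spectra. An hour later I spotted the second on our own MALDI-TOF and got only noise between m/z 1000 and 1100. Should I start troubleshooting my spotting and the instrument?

Yes, start there. A missing lipopeptide can be a true result when the only reason to expect it is a species name or a gene cluster, because some Bacillus type strains carry the genes without making detectable product. In that case you would need to establish what the strain makes before blaming the equipment. Your facility, however, found surfactin in the other half of this very extract. The strain made it, and the fraction you collected contains it.

Prepare fresh cyano-hydroxycinnamic acid matrix and respot the extract on a clean target, both undiluted and diluted tenfold, next to a peptide calibrant. Check that the spots crystallize, then acquire in positive reflector mode over m/z 800–3500.

If the calibrant also fails, check the laser energy, detector settings and low-mass cutoff. If the calibrant looks normal, concentrate on your aliquot and how you mixed it with matrix, and ask to borrow the facility's tube. There is no reason to screen more strains or media for this fault.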